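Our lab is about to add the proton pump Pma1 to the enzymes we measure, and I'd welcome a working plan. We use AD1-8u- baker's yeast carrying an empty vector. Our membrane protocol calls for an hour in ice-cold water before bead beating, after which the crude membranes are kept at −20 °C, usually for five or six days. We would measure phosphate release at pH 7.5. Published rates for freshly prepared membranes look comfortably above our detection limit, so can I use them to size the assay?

Those rates would greatly overestimate what your protocol delivers. In crude membranes from AD1-8u- control strains like yours, the hour without food in cold water takes away roughly 80% of Pma1 activity. Frozen storage and thawing, taken separately, takes away roughly half. After both, the pump cannot be detected at pH 7.5, and it reaches that point within four days even in 20% glycerol. Missing glucose is the likely reason for the first loss, though chilling or osmotic stress could play a part.

Here is the plan, and its first two steps do most of the work.

1. Collect growing cells and proceed straight to bead beating, leaving out the hour in water.

2. Keep the membranes on ice and assay them that day. Freeze only what you want for total protein or denaturing gels.

3. Use 3–10 µg of protein per reaction, for 60 minutes at 30 °C. Reduce the load if the colour exceeds your highest phosphate standard.

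4. Prepare four sets of replicate wells: uninhibited, with 400 µM vanadate, with 40 µM oligomycin, and with both.

5. Calculate Pma1 as the oligomycin rate minus the rate with both. Vanadate alone also inhibits background enzymes. Subtracting oligomycin-sensitive from vanadate-sensitive activity assumes that vanadate blocks all of that background, and can give a negative answer that hides a small signal. Either calculation can be inflated by transporters that resist oligomycin.

6. List anything within the scatter of your replicates as undetectable. Should the fresh material be weak, check the preparation first and then try pH 6–6.5, where Pma1 is nearer its optimum.

If you later want another strain, a different glucose-free wash or −80 °C storage, split a culture and compare that routine with fresh, unstarved membranes before adopting it. For now, set aside one full day from harvest to plate reading.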